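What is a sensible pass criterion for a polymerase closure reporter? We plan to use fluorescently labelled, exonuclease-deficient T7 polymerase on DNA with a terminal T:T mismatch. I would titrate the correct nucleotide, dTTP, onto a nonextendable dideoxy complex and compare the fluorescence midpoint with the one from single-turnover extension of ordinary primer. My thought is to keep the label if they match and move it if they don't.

That rule could discard a useful reporter. With this enzyme and substrate, the extension midpoint is more than an order of magnitude above the dideoxy net Kd. This happens even though rates are cleanly hyperbolic and release is roughly thirty times faster than extension.

Still make the comparison, calling the rate midpoint Km. Use the same labelled enzyme, buffer, free Mg2+ and temperature in both assays. Begin the titration no higher than Km/50, or you could miss much of the transition, and continue until the signal flattens after inner-filter correction.

Tighter binding on the dideoxy primer probably contributes about threefold. The remainder is unexplained, with misassigned fluorescence phases among the possibilities, so don't assume either midpoint gives normal-primer affinity.

To test the reporter, collect stopped-flow traces with the 3′-OH primer. Compare release with extension first, then fit fluorescence and product formation together, adding steps only as required. Any resulting Kd belongs to that model. Keep the label for now, and judge it on that joint fit.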